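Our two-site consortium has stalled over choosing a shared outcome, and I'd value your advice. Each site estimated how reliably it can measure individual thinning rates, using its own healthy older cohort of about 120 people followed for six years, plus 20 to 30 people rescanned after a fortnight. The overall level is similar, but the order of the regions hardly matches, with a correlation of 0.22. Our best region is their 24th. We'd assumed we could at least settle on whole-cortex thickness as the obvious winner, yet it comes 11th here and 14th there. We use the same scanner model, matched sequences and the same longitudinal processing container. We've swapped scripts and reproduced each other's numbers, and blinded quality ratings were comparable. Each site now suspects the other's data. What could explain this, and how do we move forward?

Probably neither site has bad data. Regional rankings transfer poorly between datasets, and whole-cortex thickness needn't win. My best bet is that most regions have similar true reliability, so you are ranking mainly sampling noise. With 20 to 30 rescans, each error variance has a standard error of about 25 to 30%, and the slope variance is uncertain too. That easily reshuffles closely spaced regions while leaving the overall level alike.

For a given scan schedule, rank depends on the ratio of true slope variance to error variance. Averaging over the cortex removes independent regional errors, but also people's real regional differences in thinning. In healthy adults the two shrink in roughly similar proportions, leaving the mean near or somewhat above a typical region. Coming 11th and 14th fits that, and is actually good agreement.

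To check, bootstrap participants in both the cohort and rescan samples, keeping each person's regions together, and put intervals on the reliabilities and ranks. Then pool the data, repeatedly split people into two artificial sites, and recompute the correlation between rankings. If 0.22 falls comfortably within that distribution, there is no site disagreement to explain. Also drop each rescan participant in turn, since one restless person can reorder the list.

If the real sites agree less than the artificial ones, compare slope variance and error variance separately. Different slope variances suggest cohort composition, such as age or a few people with early disease, so repeat the comparison on matched samples. Different error variances suggest positioning or local scanner effects, which would justify a shared positioning protocol and scanning about ten volunteers twice at each site.

I'd adopt whole-cortex thickness as the primary outcome anyway, because it is interpretable, performs consistently and wasn't picked for a lucky rank. If your hypothesis is anatomically specific, use a prespecified composite of those regions instead. Hippocampal or ventricular volume is worth considering if you aren't tied to thickness, as their change is often measured more reliably. For steadier estimates to plan around, pool slope variance from the six-year data and error variance from the fortnight rescans across both sites, adding comparable cohorts if you can.

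Agree before rerunning anything that a challenger replaces the primary outcome only if it is selected at one site and wins by a worthwhile margin at the other.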